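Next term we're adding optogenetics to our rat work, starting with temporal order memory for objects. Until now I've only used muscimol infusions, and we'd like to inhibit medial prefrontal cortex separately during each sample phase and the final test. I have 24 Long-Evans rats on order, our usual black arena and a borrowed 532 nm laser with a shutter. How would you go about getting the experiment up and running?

I'd use ArchT, which suits 532 nm, and pilot four rats before committing the rest as ten ArchT and ten fluorophore controls. That should detect large deficits.

1. Inject about 0.5 µl of AAV-CaMKII-ArchT per side into prelimbic cortex (roughly AP +3.0, ML ±0.7, DV −3.8 mm from skull). Angle 200 µm fibres to end 0.4 mm above, and allow four weeks.
2. Habituate the rats to tethers and light. Shield the ferrules and headcap, since green flashes stand out in a black arena, and keep the shutter outside the room.
3. Start with two four-minute samples an hour apart and a three-minute test an hour later. Confirm that tethered rats prefer the older object. Check this in opsin-free rats with light during the test too, in case it distracts them and leaves no preference to disrupt.
4. Deliver about 5 to 10 mW per fibre, checking suppression by recording if possible. Minutes of continuous light can cause heating and rebound, so I'd trigger it during object exploration.
5. Give each rat four counterbalanced sessions (light in sample one, sample two, test or never), several days apart with fresh objects.
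6. Score discrimination and total exploration blind, then verify placements.

If you need whole-phase inhibition, stGtACR2 works at much lower power but needs blue light. Muscimol makes a useful positive control if the pilot shows nothing. Test your tracking early, because black hoods disappear against a black floor, and a grey insert solves that.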